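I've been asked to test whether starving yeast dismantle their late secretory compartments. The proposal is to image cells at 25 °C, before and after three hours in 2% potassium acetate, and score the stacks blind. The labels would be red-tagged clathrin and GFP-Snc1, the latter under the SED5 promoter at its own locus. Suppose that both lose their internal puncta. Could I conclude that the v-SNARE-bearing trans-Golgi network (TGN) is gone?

I'd be inferring the loss of a structure from the loss of its labels. One label has an untagged near-twin, and the other only sits on the membrane surface. A compartment can keep one twin without showing the other, and can shed a coat while remaining intact. Agreement between two such labels wouldn't amount to confirmation.

Both failures apply in acetate. Golgi PI4P falls and clathrin is released. Weakly expressed GFP-Snc1 turns diffuse in more than 95% of cells, yet identically tagged Snc2 remains bright on an enlarged, remodelled TGN. That difference is unexplained, but it means that I'd be announcing the disappearance of an organelle that is still there.

So I couldn't draw that conclusion, and I need labels that stay with the compartment. I'll integrate a single N-terminal GFP at SNC2 under the SED5 promoter, and replace clathrin with the integral membrane protein Drs2, tagged with three C-terminal mCherry copies. I'll image growing cells, then early and late starvation, counting cells with foci in each channel before checking overlap. I expect most to retain one to three large Drs2 foci.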